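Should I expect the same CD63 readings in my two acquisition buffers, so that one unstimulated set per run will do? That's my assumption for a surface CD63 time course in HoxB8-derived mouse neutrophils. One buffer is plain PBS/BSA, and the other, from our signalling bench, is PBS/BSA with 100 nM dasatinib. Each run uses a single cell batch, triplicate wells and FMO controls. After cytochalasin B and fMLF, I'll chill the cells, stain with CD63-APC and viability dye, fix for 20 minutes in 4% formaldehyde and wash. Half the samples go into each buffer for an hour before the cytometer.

Dasatinib at 100 nM inhibits Src-family kinases, which contribute to neutrophil degranulation, so a living cell could well respond differently in these two buffers. What matters is the state of the cell when it first meets the drug.

It receives cytochalasin B and fMLF with no inhibitor present. Its primary granules fuse with the plasma membrane and expose CD63. Chilling then largely arrests trafficking, and the antibody binds whatever has reached the surface. Any drift during that cold wait occurs before the samples are divided, so it cannot depend on the acquisition buffer.

The cell next spends 20 minutes in 4% formaldehyde and is washed. By the time dasatinib arrives, its proteins are crosslinked and its metabolism has stopped. Could it still release granules or internalize CD63 during the final hour? Both require working, energy-dependent machinery, which this fixation should disable even if the sample starts cold. Binding to a surviving kinase pocket would have no process left to alter. The same holds for the unstimulated cells.

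Could the drug change the signal without changing the cell? Dasatinib absorbs in the ultraviolet, far from the red light that excites APC, and 100 nM is too dilute for appreciable quenching. Any DMSO carried over from an ordinary stock would be around 0.1% or less, too little to be expected to disturb the fluorophore or the fixed antibody.

Fixation can make membranes somewhat leaky, so might internal CD63 become labelled during the wait? Free antibody has already been washed away, and neither buffer contains detergent. Any slow loss of APC signal should be shared, since both halves sit for the same hour in PBS/BSA. Differences in maturation or basal activation between batches are also covered, because each run has one batch and its own baseline.

You can expect the same CD63 readings in both buffers, within ordinary well-to-well variation. One unstimulated set per run will do.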